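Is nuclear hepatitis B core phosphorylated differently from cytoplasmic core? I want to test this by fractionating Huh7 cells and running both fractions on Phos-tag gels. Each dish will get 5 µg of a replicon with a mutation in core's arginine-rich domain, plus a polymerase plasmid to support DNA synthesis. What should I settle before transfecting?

Settle the polymerase dose, since an excess reportedly reduces nuclear accumulation of such mutants in Huh7. Pushing for full rescue could shrink the very pool you want to analyze. Begin below one-fifth of the replicon mass, here under 1 µg, and also fractionate dishes given no polymerase plasmid.

Wild-type core can be nuclear too, especially early or at low expression, so process it with identical doses, harvest time and antibody. Check that total core is similar before comparing fractions. For your first run, pair 0.75 µg of polymerase plasmid against 0.75 µg of empty vector.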